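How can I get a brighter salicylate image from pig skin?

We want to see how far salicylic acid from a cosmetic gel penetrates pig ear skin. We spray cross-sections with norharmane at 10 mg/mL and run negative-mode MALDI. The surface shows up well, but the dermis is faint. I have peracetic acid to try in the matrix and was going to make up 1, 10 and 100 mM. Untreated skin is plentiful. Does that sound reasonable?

Test 2, 3.5, 5 and 7 mM alongside plain matrix, and put every coated section under a polarizing microscope. Tenfold steps jump over the likely useful range. Around 5 mM, norharmane tends to form small, uniform crystals and salicylate gets brighter. At 1 mM little changes, while 10 mM can leave you with about half your original signal. Excess additive makes the crystals larger and patchier, which probably contributes.

For each mixture, let three equal drops of 1 mM salicylate dry on untreated dermis before spraying. Don't substitute a bare slide, where crystals grow differently. Calculate gain as the mean m/z 137.02 intensity with additive divided by the mean without it. You want a gain that clearly exceeds the variation between drops, together with a fine, even layer. Between equally good mixtures, use the weaker.

Support for this window is limited and skin may shift it, so check the epidermis too. Before measuring depth, verify that spraying hasn't smeared the salicylate, that it fragments to m/z 93.03, and that untreated skin reads blank.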